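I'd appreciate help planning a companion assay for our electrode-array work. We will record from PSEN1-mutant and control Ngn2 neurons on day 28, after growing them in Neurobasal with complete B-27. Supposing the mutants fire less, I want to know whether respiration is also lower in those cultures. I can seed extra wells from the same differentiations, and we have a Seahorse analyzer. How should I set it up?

Use sister wells in the same complete medium, assayed on day 28.

Medium becomes a concern when you are asking whether a line has any respiratory weakness to uncover. Young presenilin-mutant neurons can resemble controls in antioxidant-rich medium and show lower spare capacity in a reduced-antioxidant recipe, although this holds in some labs' hands and not others and calls for a side-by-side check. Your question concerns the particular cultures whose firing you will record. Changing their medium could alter both firing and metabolism, leaving you with measurements of two different states.

1. Seed the arrays and Seahorse plates from the same cell suspensions, matching coating and density as closely as you can. Spread both genotypes across each plate and reserve cell-free background wells.
2. Feed all plates on the same schedule with the same lot of complete B-27.
3. Use spare wells to find the FCCP concentration that gives maximal respiration in each genotype.
4. On the recording day, move the Seahorse wells into your standard assay medium and equilibrate for 45 to 60 minutes at 37 °C without CO2.
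5. Measure baseline oxygen consumption, then inject oligomycin, FCCP, and finally rotenone with antimycin A.
6. Subtract the final, non-mitochondrial rate from the basal and maximal rates. Divide corrected maximal by corrected basal for spare capacity, and take the fall after oligomycin as ATP-linked respiration.
7. Count cells and express the rates per cell, so that fewer neurons are not mistaken for weaker respiration.
8. Repeat across independent differentiations, pairing each batch's respiration with its firing data.

Lower rates would show that reduced respiration accompanies reduced firing, without establishing which drives which. Similar rates would mean that firing falls without a detectable respiratory loss under these conditions. Either outcome answers your question, so seed the extra wells and keep them in complete B-27.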